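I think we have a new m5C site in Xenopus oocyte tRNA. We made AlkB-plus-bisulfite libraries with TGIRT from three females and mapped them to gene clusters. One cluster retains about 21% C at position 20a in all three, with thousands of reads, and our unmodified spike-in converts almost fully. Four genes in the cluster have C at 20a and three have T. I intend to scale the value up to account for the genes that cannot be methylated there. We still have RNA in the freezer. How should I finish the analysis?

Hold off on scaling, because the three T genes may be supplying the signal. Uridine at 20a can carry acp3U, which survives AlkB and often makes TGIRT insert G into the cDNA, so the read shows C. Depth, replicates and an unmodified spike-in cannot reveal this.

1. Split the frozen RNA into untreated, AlkB-only and AlkB-plus-bisulfite libraries, using the same reaction conditions.
2. Establish which of the seven genes are expressed, and list their bases at 20a.
3. Assign reads to members by differences elsewhere. Never sort by 20a itself, since miscalled reads would join the C group. Estimate f, the C-encoding share of transcripts, from the AlkB-only library.
4. In that library, measure e, the rate at which U-encoding members read as C. Mismatches that survive AlkB suggest acp3U, whereas mismatches at C that AlkB removes suggest m3C. Both can occur in one cluster. If members are inseparable, look for the signature in clusters with only U at 20a.
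5. Compare your retention with f·m + (1−f)·e, where m is the conversion-resistant fraction of C-encoding transcripts. If f were 0.4 and e were 0.35, you would get 21% with no methylation, and dividing by f would inflate it to over 50%. Call m5C only if retention persists in independently assigned C-encoding reads or clearly exceeds (1−f)·e.
6. Check plausibility. Established sites include 34, 38, 48–50 and 72, so 20a needs strong support. Runs of retained C in other stem positions suggest incomplete conversion, and 5′ retention can come from trimming leading Ts.

Unless the site passes, exclude it and state that the retention most likely reflects misincorporation at a modified uridine in U-encoding members. Do not describe it as a modified cytosine. The acp3U identity would remain an inference until confirmed by an independent method such as mass spectrometry.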